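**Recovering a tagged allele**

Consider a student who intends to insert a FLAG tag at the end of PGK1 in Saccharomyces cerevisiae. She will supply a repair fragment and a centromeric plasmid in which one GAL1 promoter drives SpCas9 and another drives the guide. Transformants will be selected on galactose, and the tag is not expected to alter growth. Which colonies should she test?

Such plates develop two kinds of colony. In some cells the duplicated GAL1 promoters recombine, excising Cas9 but retaining the marker, and these cells produce large colonies that rarely carry the tag. The edits are concentrated in small colonies, up to nine-tenths of which are positive with a good guide. Even a harmless tag is found there, and growth returns to normal after plasmid loss.

She should therefore test small colonies by PCR across the site. If none is positive, she should try another guide. If some are, she should sequence them and keep the correct clones.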